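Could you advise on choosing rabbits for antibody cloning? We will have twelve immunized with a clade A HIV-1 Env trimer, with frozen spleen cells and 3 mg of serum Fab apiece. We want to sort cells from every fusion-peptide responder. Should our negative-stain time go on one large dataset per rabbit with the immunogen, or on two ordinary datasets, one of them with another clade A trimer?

Your screen will exclude animals for what it fails to show, so consider how a binder in a mixture could go unseen. Being able to bind a target doesn't guarantee being visible on it. Minor species probably lose out to dominant ones, and a related target that sheds some of those competitors may give them room.

Here the likely competitors are strain-specific Fabs, and the antibodies at risk are the very ones you want. The explanation is untested and the evidence is limited, but fusion-peptide responses can be missing on the immunogen and visible on a heterologous trimer. More particles from the same complex aren't known to recover them, so you could leave your useful spleens in the freezer.

Take the two datasets. Choose a stable, native-like second trimer that the rabbits never received, with the fusion peptide conserved, and confirm by ELISA that the sera bind it. For every rabbit, incubate 0.5–1 mg Fab overnight with 15 µg of each trimer in separate tubes, then run size exclusion. Sort cells from any animal that is positive on either map.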